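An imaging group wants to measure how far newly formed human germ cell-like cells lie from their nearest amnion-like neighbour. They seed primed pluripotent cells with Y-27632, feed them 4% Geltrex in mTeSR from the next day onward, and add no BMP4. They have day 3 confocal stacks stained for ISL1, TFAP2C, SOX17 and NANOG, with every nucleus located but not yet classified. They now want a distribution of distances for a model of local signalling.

Most people would start by computing nearest-neighbour distances. However, each distance requires both cell types. Germ cell-like cells arise when amnion-like cells induce their neighbours, and this mixture depends on early matrix exposure, for reasons still unresolved. Geltrex added at 24 hours gives epiblast-like or amniotic cysts, leaving no pairs to measure.

It follows that the culture must be repeated, with 4% Geltrex added about two hours after seeding. Cells that fresh still need 10 µM Y-27632, so include it until hour 24. Renew the overlay daily, confirm TFAP2C/SOX17/NANOG-positive cells, and then measure.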